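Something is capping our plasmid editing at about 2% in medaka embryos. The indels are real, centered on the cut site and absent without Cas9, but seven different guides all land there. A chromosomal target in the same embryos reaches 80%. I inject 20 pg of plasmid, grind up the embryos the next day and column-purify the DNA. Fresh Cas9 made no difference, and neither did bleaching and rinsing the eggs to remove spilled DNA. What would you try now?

I'd isolate nuclei before extracting DNA. My best bet is that most of your plasmid sits in yolk or cytoplasm, never gets cut and repaired in a nucleus, and swamps the edited copies. That would explain one ceiling for seven guides, and washing wouldn't remove it.

Homogenize 20 dechorionated embryos in ice-cold isotonic buffer, pellet, and save the supernatant. Resuspend, spin twice through 1 M sucrose (5,000 × g, 8 minutes, 4°C), and digest the pellet with proteinase K. This is a zebrafish method that may need adapting for medaka, so check that plasmid editing is higher in nuclei than in the supernatant.

For existing samples, try DpnI, which cuts bacterially methylated DNA but spares copies that have replicated in the embryo. Your plasmid must come from a dam-positive strain, and the amplicon needs at least one GATC, preferably several, away from the cut. Use 10 to 20 units for two hours at 37°C, alongside undigested aliquots and input plasmid spiked into uninjected embryo DNA. A jump in editing supports this explanation, though the new figure describes only replicated copies.

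Next, consider the column. Repaired plasmid often forms large concatemers, which a miniprep discards while keeping untouched circles. If that's your column, compare it with a crude proteinase K lysate.

Cut plasmid may also be degraded, or there may simply be too much target. Try doubling Cas9 and guide, and injecting 2, 5 and 20 pg of plasmid into the cell. Compare plasmid recovery by qPCR with and without Cas9, using primers away from the cut. A large drop suggests degradation.

If the ceiling persists, integrate the target with Tol2 and edit in the carriers' offspring.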